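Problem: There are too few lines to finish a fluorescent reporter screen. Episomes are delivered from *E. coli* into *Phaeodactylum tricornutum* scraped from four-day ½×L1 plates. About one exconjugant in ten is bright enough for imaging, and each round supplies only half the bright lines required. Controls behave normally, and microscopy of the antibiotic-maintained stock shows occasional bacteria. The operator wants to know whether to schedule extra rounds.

Remedy: Change the recipient growth plates first. Autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Grow the diatoms on this for four days at 18°C under lights. Plain agar yields about half as many cells, and those cells give about half as many exconjugants at matched density, so switching could close the gap.

Sparse bacteria do not rule out LB, but reduce a heavy load beforehand. Because support across strains is lacking, confirm the gain alongside your old plates.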